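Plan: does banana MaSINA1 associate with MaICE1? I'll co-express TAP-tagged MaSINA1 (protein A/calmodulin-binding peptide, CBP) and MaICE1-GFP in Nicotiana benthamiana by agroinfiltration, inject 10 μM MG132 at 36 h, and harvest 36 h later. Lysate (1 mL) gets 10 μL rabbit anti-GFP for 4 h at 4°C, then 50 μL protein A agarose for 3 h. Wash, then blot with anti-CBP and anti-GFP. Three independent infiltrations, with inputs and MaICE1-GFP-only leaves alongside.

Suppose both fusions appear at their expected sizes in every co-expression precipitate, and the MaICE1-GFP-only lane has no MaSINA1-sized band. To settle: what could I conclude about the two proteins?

The experiment assumes that MaSINA1 can reach the beads only by holding on to MaICE1-GFP. Its TAP tag, however, contains protein A, which binds rabbit IgG strongly whatever the antibody's specificity. During the four-hour incubation, the anti-GFP can therefore bind TAP-MaSINA1 directly. Protein A agarose need not prevent recovery of that complex, because each IgG has two protein A binding sites on its Fc, allowing it to bridge the tag and the bead.

This route would only have to recover a small fraction of an overexpressed protein to give a clear band. With micrograms of antibody and a tag designed for IgG capture, that is likely. The protein A portion can also bind antibodies on the blot, making even slight carryover conspicuous.

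The MaICE1-GFP-only lane does not cancel this background, because it lacks the very protein that causes it. It shows that the MaSINA1-sized band is not antibody heavy chain or a cross-reacting leaf protein, but it would be blank whether or not the two proteins associate. Inputs confirm expression, and three infiltrations would reproduce direct antibody capture as faithfully as a real interaction.

The supposed result would therefore show that both fusions are expressed and recovered, but would not establish association. TAP-MaSINA1 would probably appear in the precipitate even without MaICE1, which can be checked by co-expressing it with free GFP under the same MG132 treatment. The better experiment is to retag MaSINA1 with FLAG or HA, or to capture with GFP nanobody beads that lack an Fc and do not bind protein A, keeping the free GFP control in either case. Recovery with MaICE1-GFP but not free GFP, at comparable MaSINA1 input, would support association in leaf extracts, though not necessarily direct binding.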